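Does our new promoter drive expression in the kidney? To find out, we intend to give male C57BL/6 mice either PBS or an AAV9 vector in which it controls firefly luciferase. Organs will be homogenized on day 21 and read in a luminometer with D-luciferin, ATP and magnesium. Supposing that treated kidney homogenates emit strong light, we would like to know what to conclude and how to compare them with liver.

Start from what generates the signal. Any enzyme reporter measurement can be written as

reading = baseline + native activity on the substrate + reporter activity.

The middle term matters when placental alkaline phosphatase is measured with 4-methylumbelliferyl phosphate (MUP). Male C57BL/6 kidney homogenates cleave MUP without any vector, despite an hour at 65 °C and L-homoarginine. Crediting that reporter takes both an excess over vehicle kidney and independent confirmation.

In this experiment, however, the substrate is D-luciferin. Light comes from its ATP-dependent oxidation by firefly luciferase, an enzyme mice lack. Whatever cleaves MUP in kidney, hydrolyzing a phosphate ester cannot produce that light. The middle term drops out, leaving

reporter light = reading − baseline.

Take the baseline from the PBS samples as you routinely would, and keep readings within the luminometer's linear range. Dividing by the protein in each well then gives

normalized activity = (treated light − PBS light)/mg protein.

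Attribute the strong kidney signal to luciferase, and put kidney in the comparison with liver using the same calculation for both.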